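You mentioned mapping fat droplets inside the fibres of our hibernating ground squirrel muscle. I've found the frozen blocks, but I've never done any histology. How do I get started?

Start by asking a histology core or muscle lab to teach you cryosectioning on spare tissue, such as mouse muscle. The method I'd use is BODIPY 493/503 to label droplets, with a laminin antibody to outline fibres. Allow a few weeks of practice before cutting the squirrel blocks.

First find out how those blocks were frozen, and keep them at −80°C, moving them on dry ice. Let your least valuable one settle in the cryostat at about −22°C for 30 minutes, attach it with OCT mounting compound, and cut 10 µm sections across the fibres onto charged slides. Have the core stain one with H&E. Closely packed polygons mean you're ready, elongated profiles mean the block needs reorienting, and holes inside fibres suggest ice damage, which makes droplet mapping unreliable.

For lipid, fix sections straight after cutting in 4% methanol-free formaldehyde for 15 minutes in a fume hood. Wash three times in phosphate-buffered saline (PBS), block for 30 minutes in 2% bovine serum albumin, and apply rabbit anti-laminin for an hour, trying 1:200 first. Wash, add a far-red secondary antibody at 1:500 for an hour, and wash again. Stain with BODIPY at 1 µg/mL for 30 minutes in the dark, rinse, and coverslip in a water-based mountant. Avoid alcohol, acetone and xylene, which dissolve fat. Include a slide without primary antibody to check the laminin works in squirrel, and an unstained one for background.

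Image within a day on a confocal with a 63× oil objective, keeping settings constant. You should see crisp dots inside clear outlines. In Fiji, measure the percentage of each fibre occupied by droplets, comparing edge with centre, in about 50 fibres per animal. Without fluorescence equipment, Oil Red O gives a good overview on an ordinary microscope. Its fluorescence can exaggerate the share of lipid near the fibre edge in human muscle, and your setup may differ, so check any edge-versus-centre pattern it gives against BODIPY.

Hibernators carry plenty of fat between fibres, which can smear across the section, so move to a clean stretch of blade often and avoid measuring beside fat cells.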